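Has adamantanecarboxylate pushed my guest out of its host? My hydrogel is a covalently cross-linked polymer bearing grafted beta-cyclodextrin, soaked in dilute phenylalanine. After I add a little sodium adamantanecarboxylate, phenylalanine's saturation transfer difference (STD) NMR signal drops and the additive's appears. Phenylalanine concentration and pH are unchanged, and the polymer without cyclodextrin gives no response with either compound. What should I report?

The standard reading is displacement, which can mislead when small molecules form the fibres themselves, since additives may co-assemble and create more solid. Your cavities, however, are grafted onto a covalent network. Their number is fixed, so the standard reading applies.

Titrate the competitor at constant phenylalanine concentration. At each point, vary the saturation time, fit STD(t) = STDmax[1 − exp(−kt)], and calculate phenylalanine's initial slope, STDmax × k. Report a steady decline as competition for the cavities. You do not need solid-state measurements of incorporation.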